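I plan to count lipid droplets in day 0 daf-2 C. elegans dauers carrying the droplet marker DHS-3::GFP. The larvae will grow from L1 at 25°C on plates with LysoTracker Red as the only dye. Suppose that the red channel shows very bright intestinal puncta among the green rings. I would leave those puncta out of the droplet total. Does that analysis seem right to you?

Yes, it does. Excluding bright puncta loses real droplets when newly formed daf-2 dauers have been fed C1-BODIPY-C12 from L1 at 25°C. With that fatty acid dye, the bright pattern is predominantly droplets and persists in glo-4 animals lacking gut granules. Your dye, however, is LysoTracker, which accumulates in acidic compartments such as gut granules. Lipid droplets have no acidic lumen, so its bright signal gives you no reason to add an object to the count. Count the DHS-3::GFP rings and leave out the red puncta as planned.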